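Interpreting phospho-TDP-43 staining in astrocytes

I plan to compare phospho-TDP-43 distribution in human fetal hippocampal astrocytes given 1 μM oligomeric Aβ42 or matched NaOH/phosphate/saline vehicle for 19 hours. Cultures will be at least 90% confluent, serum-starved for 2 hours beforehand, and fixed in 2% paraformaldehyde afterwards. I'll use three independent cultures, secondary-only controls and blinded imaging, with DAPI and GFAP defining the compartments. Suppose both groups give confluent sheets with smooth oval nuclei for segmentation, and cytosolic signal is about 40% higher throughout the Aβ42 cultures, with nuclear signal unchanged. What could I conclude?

You could conclude that 19 hours of exposure to oligomeric Aβ42 raises cytosolic phospho-TDP-43 immunoreactivity by about 40% in these astrocytes, with no detectable nuclear change. The cytosol-to-nucleus ratio therefore rises by roughly the same amount.

Injured cells can round up and look brighter simply because their cytoplasm is packed into a smaller area. For that to explain an increase throughout the cultures, retraction would have to be widespread, leaving gaps and probably some condensed nuclei. Intact sheets with smooth oval nuclei in both groups make it an unlikely explanation. Both groups also share the solvent, serum starvation and fixation, while the secondary-only controls and blinding cover nonspecific secondary binding and biased field selection.

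Describe the finding as cytosolic accumulation of phospho-TDP-43 signal. The measurement does not distinguish more phosphorylation from slower clearance or export from the nucleus, and you have seen no nuclear depletion. Report the effect for each culture and its spread, using the three independent cultures as your replicates.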